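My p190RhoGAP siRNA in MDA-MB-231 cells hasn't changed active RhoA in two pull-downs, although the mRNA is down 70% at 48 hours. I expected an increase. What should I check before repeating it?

Check p190A protein first. A 70% drop in mRNA at 48 hours can leave plenty of active GAP, so blot at 48, 72 and 96 hours and aim for at least 80% loss. If it lingers, try a second siRNA or transfect twice.

If the protein is gone, I'd consider these, in order:

- The conditions may hide the effect. MDA-MB-231 cells have substantial basal RhoA activity in serum, so starve them overnight, or lyse 15 to 30 minutes after plating on fibronectin, when p190A normally suppresses RhoA.
- The assay may lack range. Confirm that GDP-loaded and GTPγS-loaded lysates differ clearly and that a Rho activator such as CN03 gives a rise. Lyse cold and get onto beads within about ten minutes.
- p190B may compensate. Your siRNA probably targets only p190A (ARHGAP35), so try knocking down ARHGAP5 alongside it.
- The change may be local, since p190A acts at protrusions and adhesions, and a whole-cell measurement averages that away.

While doing the time course, stain spare coverslips for F-actin and phospho-myosin light chain. If those increase while a validated pull-down stays flat, blot the pull-down for RhoC, which rhotekin also captures, and move to a Rho biosensor. Read it locally, for example by following a relocation sensor such as dT-2xrGBD at the basal membrane by TIRF during stimulation, since averaging over the cell could hide the change again.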